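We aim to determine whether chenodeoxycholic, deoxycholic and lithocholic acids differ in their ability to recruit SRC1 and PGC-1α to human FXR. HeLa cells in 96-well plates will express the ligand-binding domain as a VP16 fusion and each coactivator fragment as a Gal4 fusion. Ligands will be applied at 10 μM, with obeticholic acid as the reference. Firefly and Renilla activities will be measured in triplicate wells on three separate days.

Main design decision: We will establish the need for cotransfected RXRα before comparing ligands. Relying on the two fusions alone seems reasonable, as Gal4 supplies DNA binding, but it favors false negatives in HeLa cells. Natural bile acids can seem unable to recruit SRC1, and even the reference agonist can seem unable to recruit PGC-1α. Scarce endogenous RXR is a possible, unconfirmed reason.

Transfection: The starting mixture per well will be 50 ng UAS–firefly reporter and 5 ng each of VP16–FXR, Gal4–coactivator and RXRα. The RXRα will lack both fusion domains. Our Gal4 vector does not encode Renilla, so 1 ng of that plasmid will be included.

Pilot: Each coactivator will be tested with 0, 2.5, 5 and 10 ng RXRα, made up to equal DNA with empty vector. Treatments will be vehicle, obeticholic acid and the weaker chenodeoxycholic acid. Titration is necessary because the starting dose derives from transactivation assays and the evidence extends to only two coactivator constructs in one line. The lowest dose producing clear induction across days will be locked for the main comparison.

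Timing and outcome: Treatment will begin 24 hours after transfection and last 24 hours. For each mix and day, fold induction will equal mean firefly/Renilla with ligand divided by mean firefly/Renilla with vehicle. Vehicle ratios will be plotted alongside to expose baseline effects of RXR.

Validity: Induction must disappear when empty VP16 replaces VP16–FXR and RXR remains. No bile acid will be scored negative on a plate where the positive controls fail. In that event, RXR will be checked first, since these unconjugated ligands are not expected to require a transporter.

Reporting: Results will be given separately for each coactivator as recruitment in the presence of RXR, without assuming that only FXR contacts the fragment. Any follow-up mutants will receive the same RXR dose, and those losing signal will undergo a Gal4–RXR dimerization test.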